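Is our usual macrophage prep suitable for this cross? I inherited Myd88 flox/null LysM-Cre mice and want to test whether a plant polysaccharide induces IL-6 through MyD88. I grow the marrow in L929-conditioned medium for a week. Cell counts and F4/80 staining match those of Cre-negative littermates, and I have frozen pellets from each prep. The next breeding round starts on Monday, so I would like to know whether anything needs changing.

Keep the cross and the medium. A null allele leaves Cre only one copy to remove, which usually makes deletion more complete.

That design can backfire when progenitors need the targeted gene to survive. With caspase-8, for example, one early excision may kill the cell, so undeleted neighbors take over. There you would try flox/flox LysM-Cre donors with 100 ng/mL recombinant M-CSF and no necroptosis blocker. Experience with that remedy is mixed and its mechanism is unproven, so it needs a local check of yield and deletion.

Your target is Myd88, which marrow cells do not need to survive or become macrophages in M-CSF. Deleting it early creates no comparable selection, and your normal counts fit that.

Use one L929 batch for both genotypes, replate equal numbers on day 6, and stimulate on day 7. Include untreated wells and CpG as a MyD88-dependent control, and test the polysaccharide for endotoxin. Run the ordinary deletion PCR and immunoblot on your pellets, then compare IL-6 across independent mice.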